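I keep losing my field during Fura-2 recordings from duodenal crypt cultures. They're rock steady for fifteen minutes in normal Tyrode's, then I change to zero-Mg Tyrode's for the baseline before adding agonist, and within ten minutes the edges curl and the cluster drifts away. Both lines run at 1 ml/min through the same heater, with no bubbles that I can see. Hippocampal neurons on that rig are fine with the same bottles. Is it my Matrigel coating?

My best bet is the zero-Mg solution itself. Established crypts can detach quickly without magnesium, probably because the integrins that grip Matrigel need it and calcium substitutes poorly. Neurons are usually on polylysine, which holds by charge, so they would tolerate the same bottle.

1. Put 1.2 mM MgCl2 back, including in washes. If you are studying NMDA receptors, there is no established safe minimum, so try 0.6, 0.3 and 0.1 mM on spare coverslips for a full recording and use the lowest that holds with normal responses. Lowering it just a minute before the agonist and restoring it straight afterwards may also help. Residual block makes a negative result inconclusive. Include 10 µM glycine with NMDA, and run the same switch without agonist.
2. Check that the zero-Mg recipe still contains 1 to 2 mM calcium and no EDTA or EGTA, since losing calcium also loosens cell junctions.
3. Rule out a jolt or level change on switching lines by running normal Tyrode's through both.

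The quickest test is to add 1.2 mM MgCl2 to some of the zero-Mg solution and run it through its usual line. If the cluster stays for twenty minutes, you have your answer. If it lifts, check the recipe and the line.

If you need prolonged zero magnesium, try polylysine under a thin Matrigel coat, choose flat, well-spread clusters, and hold them with a slice anchor, though they may still lift. I wouldn't change the Matrigel otherwise, given how steady your first fifteen minutes are.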